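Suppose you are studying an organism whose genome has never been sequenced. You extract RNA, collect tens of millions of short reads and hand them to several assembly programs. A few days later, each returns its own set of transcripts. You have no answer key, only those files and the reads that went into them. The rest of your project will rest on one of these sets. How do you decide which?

Run both RSEM-EVAL and TransRate, and resolve any disagreement by measuring whole genes and redundancy separately. Use the same reads and the same contig length cutoff throughout.

Why not simply trust one? Because by appointing the judge, you have largely chosen the winner. RSEM-EVAL likes completeness. Yes, it penalizes size, but an assembly with roughly twice the duplication can nearly tie a cleaner one, and false joins can slip past too. TransRate likes tidy, accurate contigs, even if they are only scraps of genes. One judge's favorite can come last with the other. Sometimes they agree, and findings vary among laboratories, so put your two rankings side by side and look.

Now for the separate evidence. Complete BUSCOs, and proteins covered nearly end to end by one contig, tell you about recovery. Duplicated BUSCOs and bases without read coverage tell you about redundancy.

For annotation and expression, a sensible choice is the leanest of the most complete candidates. If you are hunting isoforms, allow more duplication. If false transcripts would be expensive, lean toward TransRate. Always tell your readers which trade you made.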